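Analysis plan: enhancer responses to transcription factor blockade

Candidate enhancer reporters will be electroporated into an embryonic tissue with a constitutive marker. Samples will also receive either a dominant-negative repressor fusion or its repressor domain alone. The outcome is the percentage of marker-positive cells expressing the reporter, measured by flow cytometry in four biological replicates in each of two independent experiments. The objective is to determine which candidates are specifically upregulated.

The customary analysis would test each reporter between effectors and accept every significant increase. We will require more, because a fusion can elevate unrelated enhancers about 2- to 4-fold, and an enhancerless reporter may be too quiet to register this. Evidence for that range is limited, so it will not serve as a cutoff.

Both arms will therefore include a reference enhancer from an unrelated cell type in the same tissue. It must share the candidates' backbone and give countable signal, and neither it nor its cell type may be specifically controlled by the factor.

We define F as the mean percentage with the fusion divided by the mean with the repressor alone, and S as F(candidate) / F(reference). We will assess S through the reporter-by-effector interaction on log percentages. A specific call requires a significant rise and a multiplicity-adjusted confidence interval for S above 1 in both experiments. Increases resembling the reference will be reported as indistinguishable from background. Raw percentages will accompany all ratios, and known induced and repressed reporters must move in opposite directions.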